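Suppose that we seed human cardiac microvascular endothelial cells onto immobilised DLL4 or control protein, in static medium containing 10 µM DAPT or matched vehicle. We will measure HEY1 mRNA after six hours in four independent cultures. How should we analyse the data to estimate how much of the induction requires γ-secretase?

The estimate will rest on one inhibitor, which can mislead when that inhibitor also disturbs another input to the readout. In petals, for example, repeated iodide treatment to remove peroxide also raises the superoxide signal, for unknown reasons, so altered cell shape could reflect either oxidant.

DAPT has such a complication when the stimulus is Yoda1. It reduces the evoked calcium entry by about 30%, so modest downstream losses call for calcium measurements and corroboration with the ADAM10 inhibitor GI254023X. That problem requires a stimulus working through calcium entry. Here DLL4 engages Notch directly, and there is no Yoda1 signal to weaken.

The ordinary analysis therefore applies. Normalise all groups to vehicle-treated cells on control protein. Within each culture, calculate induction as the difference between coatings, with and without DAPT. Report the fraction lost, with its confidence interval, as the estimated γ-secretase-dependent share.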